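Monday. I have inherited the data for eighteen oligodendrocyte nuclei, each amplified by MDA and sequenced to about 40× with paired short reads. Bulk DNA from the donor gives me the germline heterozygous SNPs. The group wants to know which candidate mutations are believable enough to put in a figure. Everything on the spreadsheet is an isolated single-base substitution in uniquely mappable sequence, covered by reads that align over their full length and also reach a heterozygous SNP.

A rushed list would include amplification errors as mutations, so I need to check each candidate against its neighboring SNP. A real change should be on every read from one parental copy and on none from the other.

Is "every read" too harsh? It would be for deletions. Reads crossing a deletion junction can be clipped wrongly or placed badly and then pass for reference, so insisting on perfection costs nearly a third of real events. There I would excuse one such read.

My spreadsheet has no junctions, though. These are single substitutions in unique sequence, and the reads align from end to end. The aligner has no occasion to hide the altered base. A high-quality reference base on the mutant haplotype is real evidence against a candidate, and excusing it would let in more artifacts.

I will run the standard analysis. That means filtering on base quality, requiring at least two mutant reads with fully concordant linkage, removing anything seen or inadequately covered in bulk, and applying our usual support cutoff for each cell.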